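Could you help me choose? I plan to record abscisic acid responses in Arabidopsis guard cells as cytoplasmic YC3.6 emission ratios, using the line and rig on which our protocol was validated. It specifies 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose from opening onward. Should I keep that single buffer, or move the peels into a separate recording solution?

Many people would worry about uneven sensor expression, but your emission ratio largely cancels that.

I would ask instead whether the reference condition excites the cells, because any activity it contributes gets written off as background and makes the stimulus seem weaker. For that to matter, the activity has to register in your particular readout. It does with the nuclear sensor NLS-R-GECO1: there, 20 µM CaCl₂ causes fluctuations in spite of 50 mM KCl, so calcium is left out after opening.

You, though, are recording from the cytoplasm with YC3.6, for which full opening buffer is an established baseline. Whether the difference lies in the sensor or the compartment is unknown, but you are changing neither from your validated protocol. Keep the single buffer. Open the stomata in it, record your baseline in it, and use it to deliver the hormone.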